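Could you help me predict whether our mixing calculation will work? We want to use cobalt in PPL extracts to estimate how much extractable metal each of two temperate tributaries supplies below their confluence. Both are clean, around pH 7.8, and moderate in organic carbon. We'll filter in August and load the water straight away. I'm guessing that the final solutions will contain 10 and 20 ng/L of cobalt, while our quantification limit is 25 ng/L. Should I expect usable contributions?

If your guesses hold, direct loading will leave both tributaries below the limit, and the calculated contributions will be unreliable. Loading at pH 2 recovers about four times as much cobalt from this sort of water. That would put you near 40 and 80 ng/L at the same concentration factor.

1. Use trace-metal-grade HCl to bring the 0.7 µm filtrates from both tributaries and the downstream site to pH 2.
2. Extract 500 mL portions on 200 mg of PPL, eluting with about 1 mL of methanol.
3. Test a representative water in replicate at both pH values, with a blank correction for each, to confirm the gain before the campaign.
4. Multiply each blank-corrected concentration, expressed per litre of river water, by its discharge. Compare the sum for the tributaries with the downstream value.

The extracts will still contain roughly a tenth or less of the total cobalt, and they need not preserve its original complexes. Acidify at all three sites and present the outcome as a budget of cobalt extractable by PPL at pH 2.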